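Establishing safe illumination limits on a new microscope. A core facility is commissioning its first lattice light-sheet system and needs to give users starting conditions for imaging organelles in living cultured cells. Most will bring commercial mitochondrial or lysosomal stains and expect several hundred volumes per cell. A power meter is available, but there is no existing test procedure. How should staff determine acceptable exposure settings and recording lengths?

Run a light dose series on stained cells and set limits by the first sign of biological damage. Bleaching alone is a poor guide, because organelles often suffer while still bright. Dyes such as MitoTracker Red can also escape into the endoplasmic reticulum (ER), keeping total fluorescence high or briefly raising it.

- Calibrate each laser at a reproducible point, ideally the excitation objective's back pupil. Record the lattice pattern and sheet dimensions, since these change irradiance.
- Standardise the sample. Use RPE-1 or U2OS cells at 37°C in properly buffered medium, starting with 20 nM TMRM, 50 nM MitoTracker or 50 nM LysoTracker. Test each separately.
- Find the lowest usable power at about 10 ms per plane, 100 to 150 planes and one volume every 3 to 5 seconds.
- Record 500 volumes at one, two, four and eight times that power. Use five to ten fresh cells per condition, then confirm the threshold on two more days.
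- Include stained cells imaged only at the start and end, to separate light damage from dye toxicity and leakage.

Watch the movies for mitochondrial swelling, fragmentation or lacy ER staining, and for lysosomes stalling or abruptly losing signal. Score each separately, since they can begin at different doses. Plot organelle-to-cytoplasm contrast alongside intensity. For mitochondria, measure within a mask recalculated for every volume, checking that it keeps dim tubules and excludes ER. If this signal falls faster than the whole-cell mean, suspect leakage. Revisit cells after 30 minutes and, for your final settings, check overnight division against unexposed cells well away from the sheet's path.

Recommend about half the dose at which cells first differ from controls. For example, if changes begin at volume 400, allow 200 at those settings. If that is too short, reduce dye concentration, power or plane count, or test a gentler probe such as PKmito Deep Red. Longer exposures at lower power may also help, provided motion does not blur.

Give users a card for each dye listing concentration, measured power, exposure, planes, interval and maximum volumes, with pictures of healthy and damaged cells. Ask for one full-length pilot with every new cell type or dye combination, and recheck power monthly.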